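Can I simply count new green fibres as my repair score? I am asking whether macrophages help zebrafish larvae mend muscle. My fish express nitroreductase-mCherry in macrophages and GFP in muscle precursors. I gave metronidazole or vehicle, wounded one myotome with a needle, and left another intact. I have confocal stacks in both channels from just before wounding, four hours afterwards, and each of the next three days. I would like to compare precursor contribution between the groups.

Yes, you can. Counts like this become misleading when the cells you kill carry the fluorophore you score. After ablation of nitroreductase-mCherry precursors, wounded fibres can turn red within hours and then fade, probably because they absorb protein released by the dying cells. Such fibres have to be excluded because their colour is no evidence of fusion.

In your fish, the ablated cells contain mCherry, while your score uses GFP from a different population. Anything the dying macrophages release is red and cannot make a fibre green. The usual analysis applies.

1. Confirm depletion by counting intact red macrophages in treated and vehicle larvae.
2. Check that acquisition settings match across groups and days, and choose one GFP threshold for all stacks. Code the filenames so that you score blind.
3. Find the same myotomes at each time point, and mark the fibres that were already green before wounding.
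4. Count fibres that have become green since that baseline. Follow each through the stack so that you count it once, and keep mononucleate green cells in a separate tally.
5. Use the vehicle larvae to choose the comparison time. New label usually appears from about one to two days, and later in larger wounds, so compare wounds of similar size.
6. Count the intact myotome in the same way. Precursors also contribute to normal growth, and this shows how much labelling to expect without injury.
7. Compare the wound-associated gain between treated and vehicle groups, using the larva as the unit of replication.

A smaller gain in treated larvae would indicate reduced or delayed precursor contribution, and your third day will help to distinguish the two. As in any such experiment, metronidazole-treated siblings without nitroreductase let you check for effects of the drug itself. Your green counts need no correction for released mCherry.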